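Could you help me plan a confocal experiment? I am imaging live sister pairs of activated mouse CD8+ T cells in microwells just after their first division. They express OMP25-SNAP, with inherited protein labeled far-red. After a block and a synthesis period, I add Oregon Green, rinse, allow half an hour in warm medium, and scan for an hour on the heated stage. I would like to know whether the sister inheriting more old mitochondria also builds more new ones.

Take your first images immediately after washing. Both the warm medium and the heated stage let mitophagy remove green signal, and cells with less old label lose it fastest. Two sisters that made equal amounts could therefore look unequal, even in the same frame.

1. Label with 5 µM Oregon Green for 30 minutes at 37°C, then rinse gently two or three times with cold buffer.
2. Image at once, keeping the chamber cool. Stagger chambers so that none waits.
3. Verify that the signal clearly exceeds tag-negative and freshly blocked controls. Treat haze with extra rinses or less dye.
4. Image parallel chambers at time zero, warm them straight away with 20 nM bafilomycin A or vehicle, and revisit at 30, 60 and 120 minutes.
5. Subtract time-matched tag-negative fluorescence to obtain S(t). Compare sisters using S(0) as the best synthesis estimate and S(t)/S(0) as retention.

Asymmetry that grows with warming and lessens with bafilomycin points to clearance. Cold imaging is an untested precaution, so check cell health, and assess bleaching with fields imaged only at the end.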